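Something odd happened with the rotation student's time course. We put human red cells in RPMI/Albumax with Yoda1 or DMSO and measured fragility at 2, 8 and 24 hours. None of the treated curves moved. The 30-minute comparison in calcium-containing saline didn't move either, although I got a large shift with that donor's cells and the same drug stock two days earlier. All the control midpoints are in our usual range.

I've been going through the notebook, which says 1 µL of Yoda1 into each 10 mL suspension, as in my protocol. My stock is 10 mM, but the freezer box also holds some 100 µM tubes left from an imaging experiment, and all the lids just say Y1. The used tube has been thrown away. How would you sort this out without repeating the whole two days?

The wrong tube is the best bet. Your stock gives 1 µM, whereas the imaging stock gives 10 nM, which should do essentially nothing. Dehydration is slow in RPMI/Albumax, but that wouldn't explain the saline failure.

Repeat only the 30-minute comparison in saline containing 2 mM calcium, using one cell suspension and matched DMSO:

- Run a vehicle control.
- Dose one sample yourself from a verified or freshly made 10 mM stock.
- Have the student dose another from that same tube.
- Dose a fourth with 1 µL of imaging stock, if you can identify it.

If both 10 mM samples shift and the imaging stock doesn't, a mix-up is the likely explanation, though you can't prove it. If only yours shifts, watch the student's addition and mixing, since 1 µL is easily left on the tube wall. If neither shifts, remake the saline and drug, then try fresh cells.

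The 8 and 24-hour points will need repeating if you want those data, but only once this works. Expect the two-hour curves to overlap even with the right stock: in RPMI/Albumax, 1 µM Yoda1 takes about six hours to dehydrate cells detectably, probably because the medium is low in calcium. That onset is approximate, so keep the saline positive control and wait for the 24-hour result before trying 5 or 10 µM.

Label the tubes with concentrations, discard any you can't identify, and consider switching to 10 µL of 1 mM for more reliable pipetting.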